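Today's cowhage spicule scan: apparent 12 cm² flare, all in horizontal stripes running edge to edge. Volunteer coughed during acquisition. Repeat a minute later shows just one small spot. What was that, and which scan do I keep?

That was almost certainly movement artefact from the cough, so keep the repeat. The imager builds its picture line by line and reads any skin movement as blood flow, so lines scanned while the arm moves light up from edge to edge. A real flare spreads around the application site and would not vanish in a minute. One small spot is just what you'd expect from cowhage, which usually causes little or no flare.

Save the first scan, marked as excluded for movement, and log the repeat at its actual time. Don't try to rescue the 12 cm² by filtering or raising the threshold.

Next time, support the forearm on a vacuum cushion or foam, ask for no talking during scans, and check each image straight away so you can repeat it. A small piece of opaque tape in the field makes a handy check, because any apparent flow on it indicates artefact.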